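A toxicologist naturally assumes that dying kidney cells will release the injury marker KIM-1. Yet some compounds kill cells in perfused chips without raising it, possibly because they reduce the shedding that frees it. A signal with two requirements can vanish when either fails.

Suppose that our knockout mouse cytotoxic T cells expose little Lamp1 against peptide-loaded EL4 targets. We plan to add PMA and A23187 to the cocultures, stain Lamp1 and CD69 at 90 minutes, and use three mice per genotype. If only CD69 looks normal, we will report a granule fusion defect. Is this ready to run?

Not yet, for we too are judging one process by a signal that needs another, and so could miss a process that works. Lamp1 is our KIM-1, and gripping the target is our shedding. Cells with sound granules but a poor grip would be reported as unable to fuse them.

The drugs bypass early receptor signalling, but robust degranulation can still need integrin-mediated contact, even when CD69 is normal. Labs disagree here, so check your own cells. Compare no stimulus, drugs, targets and both, with 10 µg/mL LFA-1-blocking antibody or its isotype control. Subtract drugs-only Lamp1 from the combined value. If the knockout selectively loses that increment, suspect contact. Count conjugates by flow, and test ICAM-1 adhesion and integrin pulling if contact is implicated. Pursue fusion once those prove intact.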